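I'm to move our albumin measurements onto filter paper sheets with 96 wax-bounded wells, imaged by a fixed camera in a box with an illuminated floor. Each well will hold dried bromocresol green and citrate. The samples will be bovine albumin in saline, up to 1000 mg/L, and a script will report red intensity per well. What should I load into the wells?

The layout is new, but this is still bovine albumin in saline on backlit filter paper, so I want pH 5. The conventional pH 4 would give me only a third to a half of the calibration slope. I'll keep the citrate weak, since more of it flattens and eventually bends the response. Buffered samples could read high and would need their own tuning, but mine are plain saline. Each well gets 2.5 mM dye in 10 mM citrate at pH 5, and each sheet gets a row of saline standards.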